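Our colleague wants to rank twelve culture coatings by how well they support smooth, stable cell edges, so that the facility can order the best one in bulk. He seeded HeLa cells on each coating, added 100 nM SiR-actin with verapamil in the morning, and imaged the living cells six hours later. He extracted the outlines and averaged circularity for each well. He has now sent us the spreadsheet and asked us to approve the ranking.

The order should wait, because the ranking may partly reflect how the cells tolerate the stain. SiR-actin stabilises filaments, and his dose and duration can give HeLa cells aggregates and blebs even without verapamil. With verapamil, blebbing can start within an hour. Since circularity is 4π × area / perimeter², a blebbed edge should score lower. Staining all wells alike does not guarantee that the error cancels, as cells on different coatings may respond differently.

He should repeat the plate with SiR-XActin, which binds far more weakly. He should give 0.5–1 µM about two hours before imaging, keep the cells at 37°C, omit verapamil and leave the probe in, since washing removes the signal.

The reported artefacts are mostly qualitative and come from the probe's developers, so we cannot calculate a correction for his spreadsheet. A full-length pilot should establish the lowest dose that outlines most cells, with transmitted-light circularity and blebbing matching solvent-only wells and no aggregates or thickened fibres in fluorescence. He can then rank the coatings from the new outlines.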